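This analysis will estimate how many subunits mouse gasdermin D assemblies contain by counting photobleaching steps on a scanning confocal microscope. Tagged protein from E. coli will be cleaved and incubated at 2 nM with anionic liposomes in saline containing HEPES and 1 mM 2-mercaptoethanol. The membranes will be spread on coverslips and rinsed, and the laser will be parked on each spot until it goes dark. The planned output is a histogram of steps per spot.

The 1 mM 2-mercaptoethanol matters at this protein concentration. Like DTT and TCEP, it can suppress stable membrane association, and bleaching traces cannot reveal protein that was rinsed away. We will therefore omit reductants, remove stock carryover and report spots per area before analyzing steps. Because bacterial protein may already be S-acylated, we will test it by hydroxylamine-dependent thiol capture before considering cysteine protection. Evidence across laboratories is inconsistent, so a parallel sample will retain the reductant to measure any loss in our preparation.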